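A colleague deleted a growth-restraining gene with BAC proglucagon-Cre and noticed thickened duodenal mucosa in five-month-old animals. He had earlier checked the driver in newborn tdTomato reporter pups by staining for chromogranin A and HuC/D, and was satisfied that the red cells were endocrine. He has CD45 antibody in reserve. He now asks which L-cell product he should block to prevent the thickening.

Choosing a hormone to block now would assign the growth to L cells when it may come from mutant stroma. BAC proglucagon-Cre also recombines in hormone-negative mesenchymal cells of the villus core. They become visible over the first few weeks of life, so newborn tissue looks misleadingly specific. Even in adults, chromogranin A, HuC/D and CD45 would leave them unidentified. He should do the following first.

1. Collect five-month-old reporter mice with and without the deletion, since losing the gene may expand this population.

2. Stain for GLP-1, vimentin and α-smooth muscle actin. Both mesenchymal markers are needed, because some labelled cells show one and some the other. S100A4 is no substitute.

3. Score the lamina propria as a primary compartment, separately from the epithelium. Include proximal duodenum and examine many villi, looking for clustered spindle cells and lacteal-like strands. Note which compartment is red within the thickened areas.

4. Identify cells by position, shape and hormone staining together, resolving overlaps with confocal stacks. Roughly a tenth of upper intestinal L cells express vimentin themselves.

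5. For each mouse and region, divide red GLP-1 cells by all GLP-1 cells for coverage, and by all red cells, stroma included, for specificity. Record the fraction of villi with red cores.

6. If the stroma is labelled, test target expression and allele recombination in separated epithelial and stromal fractions. Whole-tissue PCR cannot locate the deletion.

7. If both compartments express the gene, see whether an epithelium-restricted driver reproduces the thickening.

Evidence that these stromal cells cause disease is limited to loss of the tumour suppressor Lkb1, so their role here remains open. A blocking experiment becomes worthwhile once these checks point to the epithelium.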